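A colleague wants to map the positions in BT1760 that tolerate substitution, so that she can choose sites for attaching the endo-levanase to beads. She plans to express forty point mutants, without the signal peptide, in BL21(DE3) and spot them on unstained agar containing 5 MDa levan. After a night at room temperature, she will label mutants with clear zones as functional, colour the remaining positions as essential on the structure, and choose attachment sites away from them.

The map will be only as good as the activity calls, and this scoring rule could label harmless substitutions as damaging. Even cells expressing unmodified, active BT1760 can give a wide turbid halo under these conditions. A mutant doing the same would make its position look essential and remove a usable attachment site from consideration.

She should put the parent clone and an empty-vector control on every plate, and treat both cloudy and clear zones as possible activity. She should then melt plugs from each zone, its border, distant agar and the empty-vector spot at 100°C and separate the sugars by thin-layer chromatography beside standards. An oligosaccharide ladder absent from the distant and empty-vector samples shows that the mutant still cuts levan internally.

She should also avoid ranking mutants by transparency. Where the choice between two sites depends on how much activity remains, she can measure initial reducing-sugar release in liquid.

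The plan should be revised so that every mutant with a confirmed ladder counts as functional before any attachment site is chosen.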